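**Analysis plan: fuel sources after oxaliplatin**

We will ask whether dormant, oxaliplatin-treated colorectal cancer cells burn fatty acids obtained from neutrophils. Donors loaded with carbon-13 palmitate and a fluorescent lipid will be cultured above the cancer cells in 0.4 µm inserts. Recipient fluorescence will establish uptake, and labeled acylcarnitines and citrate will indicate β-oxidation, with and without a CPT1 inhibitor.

Before interpreting oxidation, we will test uptake from unfiltered neutrophil-conditioned medium. It can label these cells when 0.4 µm inserts show nothing, although that is a qualitative, unexplained observation confined to this pairing. Missing oxidation products could therefore reflect failed delivery.

We will compare unfiltered and 0.4 µm-filtered halves of one batch at equal volumes and times. Because stray dye or debris could mimic transfer, we will include final-wash and probe-only controls, check donor viability, and verify carbon-13 in recipient lipids. We will assess β-oxidation only in a format with confirmed delivery.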